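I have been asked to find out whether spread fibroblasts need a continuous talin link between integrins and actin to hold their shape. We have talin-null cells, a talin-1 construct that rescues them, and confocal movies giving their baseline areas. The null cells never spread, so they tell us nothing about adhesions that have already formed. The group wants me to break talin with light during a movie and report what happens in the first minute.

A hasty result could call the link dispensable when it had never come apart. I would risk that with PhoCl or PhoCl2c, because tension does not guarantee quick release. In talin, they can leave cells spread even under violet light strong enough to disturb adhesions by itself. The reason is unknown.

I will use the noncovalent AsLOV2-Zdk2 pair, which needs a few hundred times less intensity. Will it hold in the dark? Survival under load is exp(−t/lifetime), with lifetimes near 170 seconds at 11 pN and 75 seconds at 16 pN. About 70% of links should therefore last a minute at 11 pN. That will do, though sustained loads near 20 pN would worry me.

The variant matters most after that, since links reform between pulses. I want V416L, which rebinds about three times more slowly than wild type. Wild type disrupts less reliably, and I427T rebinds too fast.

1. I will split talin-1 after residue 447, making head–mCherry–AsLOV2 and Zdk2–YPet–rod as separate chains.
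2. I will confirm that both together rescue null cells in the dark and that neither does alone.
3. I will image at 514 and 561 nm, avoiding 488 nm, which opens the pair.
4. I will pulse a region repeatedly at 458 nm, starting near 3 mW/cm² with four scan iterations. If little happens, I will shorten the intervals, staying below exposures that affect controls.
5. I will identically illuminate the light-insensitive version (C450A, L514K, G528A, L531E and N538E combined), which should not respond.
6. I will follow both colors and measure area against baseline. The rod should move inward while the head stays, with collapse in tens of seconds and unlit adhesions persisting.

If we want recovery too, I will partly illuminate wild-type AsLOV2 cells and allow about 30 minutes. Before calling any mild response a negative, I will reconsider the split position and test V416L under applied stress.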